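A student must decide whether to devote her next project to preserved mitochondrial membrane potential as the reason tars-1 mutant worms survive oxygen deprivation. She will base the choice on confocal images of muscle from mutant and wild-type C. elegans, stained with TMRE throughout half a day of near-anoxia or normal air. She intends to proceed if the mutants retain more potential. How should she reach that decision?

**Why can't total brightness decide?**

Severe hypoxia produces stained puncta, nearly all overlapping mitochondrial protein aggregates in muscle, and tars-1 mutants have far fewer. Whether puncta report potential is unknown, so automatic removal is also unjustified.

**What should she measure?**

She should count puncta blind and, if they are common, compare strains with and without them at identical settings.

**What if the verdict changes?**

She should uncouple hypoxic worms with FCCP, confirming that ordinary staining collapses. Persisting puncta support trying exclusion. Vanishing puncta may be real signal, in which case she should report both results and postpone committing.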